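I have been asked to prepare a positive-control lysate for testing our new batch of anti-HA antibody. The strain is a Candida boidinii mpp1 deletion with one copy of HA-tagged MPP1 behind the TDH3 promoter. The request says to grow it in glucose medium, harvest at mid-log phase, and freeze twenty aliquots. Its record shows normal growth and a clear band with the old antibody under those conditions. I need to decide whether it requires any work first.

I should use the strain as it stands and make the lysate in the usual way.

The genotype would worry me if these cells had to live on methanol. Native MPP1 rises sharply there, a lone TDH3-driven copy cannot supply enough activator, and I would expect no growth. That job would call for comparing copy numbers with a native-promoter control and monitoring formaldehyde. My culture stays on glucose until harvest, however, and all I need from it is detectable tagged protein, which it already makes.

I will grow it alongside an untagged strain, collect both at mid-log phase, and break the cells with glass beads in cold buffer containing protease inhibitors. After measuring total protein, I will heat the extracts in SDS sample buffer and run equal amounts on duplicate blots, one for each antibody batch. I am looking for a band of the expected size that is missing from the untagged lane. Then I can freeze the twenty aliquots, labeled with the strain, medium, and protein concentration.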